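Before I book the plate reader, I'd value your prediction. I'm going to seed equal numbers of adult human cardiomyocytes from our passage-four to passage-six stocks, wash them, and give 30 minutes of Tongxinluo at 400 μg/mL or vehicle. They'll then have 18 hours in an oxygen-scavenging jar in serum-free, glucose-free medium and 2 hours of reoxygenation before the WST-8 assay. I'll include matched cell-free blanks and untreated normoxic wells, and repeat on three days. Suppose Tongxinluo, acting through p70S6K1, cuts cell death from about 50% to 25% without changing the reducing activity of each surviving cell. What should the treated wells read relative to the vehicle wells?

Your WST-8 signal reflects the number of living cells multiplied by their reducing activity. Since you're holding activity per survivor constant, it should follow survivor number.

Cardiomyocyte stocks that can be passaged do divide, so I'd consider whether Tongxinluo could simply add cells. To mimic this result without preventing any death, it would need to produce 50% more cells in about 20 hours, 18 of them without serum, glucose or much oxygen. Those conditions strongly suppress division, and the brief pretreatment and reoxygenation are too short to make up the difference.

A herbal extract can also add colour or reduce the tetrazolium directly. Your matched cell-free blanks measure that contribution, provided they receive the same extract and medium changes. If there were no protection, the corrected treated and vehicle readings should be about equal.

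You should see treated wells reading about 1.5 times the vehicle wells after blank subtraction, because 75% survive instead of 50%. That corresponds to roughly 75% and 50% of the normoxic signal, although both may be lower if the normoxic cells keep growing or are more metabolically active. That wouldn't alter the 1.5 ratio.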